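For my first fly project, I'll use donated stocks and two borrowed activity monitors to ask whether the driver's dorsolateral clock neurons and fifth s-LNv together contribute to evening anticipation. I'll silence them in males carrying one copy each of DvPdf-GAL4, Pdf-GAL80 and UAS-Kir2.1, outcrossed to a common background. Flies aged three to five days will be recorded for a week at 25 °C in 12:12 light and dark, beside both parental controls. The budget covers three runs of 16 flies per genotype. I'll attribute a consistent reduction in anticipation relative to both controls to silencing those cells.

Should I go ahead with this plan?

The attribution depends on Pdf-GAL80 fully protecting the PDF neurons. DvPdf-GAL4 drives strongly in those cells, and a single copy of GAL80 may leave enough activity to produce some Kir2.1. Neither parental control can reveal this, because neither combines the driver with the channel. The experimental flies could therefore be the only ones with impaired PDF neurons as well as the only ones with silenced evening cells.

That matters because losing PDF output tends to advance the evening peak, which can lower an anticipation score calculated over a fixed window before lights-off. Such an artefact would repeat across all three runs. I can't say that these stocks will leak, but it is plausible enough to check. Normal morning anticipation would be reassuring, though it is often weak and partial silencing might spare it. Recording in constant darkness would not settle the matter either, since silencing evening cells can itself weaken rhythms.

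The other concerns are smaller. Outcrossing and both parental controls reasonably cover background and insertion effects. Forty-eight flies fit in two standard 32-channel monitors, so the genotypes can run together, and three runs should detect a substantial change. Kir2.1 will also be present during development, but your claim does not specify an adult-only role.

Go ahead, but first stain about ten brains from males of the exact experimental genotype for PDF and for GFP, provided your Kir2.1 is the common GFP-tagged version. If it is untagged, cross the driver and GAL80 to UAS-GFP instead. Include a few brains without GAL80 to show that expression in PDF cells is detectable. If the dorsolateral cells and fifth s-LNv are labelled while the PDF cells are dark, run the experiment as written. If the PDF cells show signal, add a second copy of Pdf-GAL80 and recheck before spending a run.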